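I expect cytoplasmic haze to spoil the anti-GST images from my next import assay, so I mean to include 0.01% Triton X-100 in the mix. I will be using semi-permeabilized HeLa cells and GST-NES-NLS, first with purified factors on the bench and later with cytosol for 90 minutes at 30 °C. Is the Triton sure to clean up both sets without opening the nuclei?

Triton's effect on the nuclear envelope depends on dose: 0.25% admits antibodies, whereas at 0.01% HeLa nuclei keep them out and still accumulate cargo. With 1 µM of your cargo and purified factors for 60 minutes at room temperature, expect less haze, though not necessarily none. Cytosol, extra warmth and extra time take your second set beyond the conditions where that is established.

Run a pilot for each set:

1. Load cargo with no blocker, with 10 mg/mL BSA and with 0.01% Triton. Success means weaker cytoplasmic staining with nuclear staining preserved.

2. At the end of the full incubation, stain for PARP without the usual detergent step. You want unstained nuclei at 0.01% and stained nuclei in a 0.25% control.

3. Give unfixed cells a cargo-sized fluorescent dextran, since antibody exclusion alone could miss a smaller leak.

If only the Triton nuclei admit dextran, lower the dose or take BSA. Leave Triton out wherever it fails to help, and keep it wherever the haze drops and the nuclei stay sealed.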